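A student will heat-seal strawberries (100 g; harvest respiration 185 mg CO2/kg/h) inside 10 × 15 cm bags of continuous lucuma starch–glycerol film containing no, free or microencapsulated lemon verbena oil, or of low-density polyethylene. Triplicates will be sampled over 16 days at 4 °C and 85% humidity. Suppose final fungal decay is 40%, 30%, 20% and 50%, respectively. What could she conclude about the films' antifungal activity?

Sealed fruit keeps respiring, so first consider whether it could change the bag's atmosphere enough to affect mould. At the harvest rate, 100 g produces 18.5 mg of CO2 an hour, roughly 10 mL, and consumes a similar volume of oxygen. A bag this size holds perhaps 200 mL of air, containing about 40 mL of oxygen. Even if chilling slows respiration five- to tenfold, that is only a day or two's supply.

For most of the 16 days, the atmosphere will therefore depend on each film's permeability. Starch films generally pass much less oxygen than polyethylene, although humidity weakens that barrier, and oil droplets or microcapsules can alter it further. Roughly 10–20% CO2 suppresses grey mould and is well within reach here, while severe oxygen depletion injures the fruit. Starch also lets out water vapour, whereas polyethylene retains the moisture that favours mould. These effects differ between treatments and could be as large as the differences in decay.

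Plain starch film is the better control for the oil, but she would still need to show similar headspace gases and weight loss, or test the films against the mould under a common atmosphere.

Provided the triplicates agree, she can conclude that the microencapsulated-oil bags gave the least decay as complete packages. She cannot yet attribute that ranking to antifungal activity of the films.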